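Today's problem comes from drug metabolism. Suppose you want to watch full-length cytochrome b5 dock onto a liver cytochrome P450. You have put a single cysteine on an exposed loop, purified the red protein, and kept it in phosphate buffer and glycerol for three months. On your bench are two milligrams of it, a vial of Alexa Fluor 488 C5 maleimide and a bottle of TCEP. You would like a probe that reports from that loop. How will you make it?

Your first job is to run a gel. Over those months, the loop cysteines may have joined in pairs, and a disulfide cannot react with maleimide. You might trust TCEP to fix that, but a b5 dimer can survive TCEP and require around 10 mM DTT. Nobody knows why, and the evidence is too narrow to condemn TCEP generally.

So load three lanes, with no reductant in the sample buffer: untreated protein, TCEP-treated protein, and protein given 10 mM DTT for 30 minutes at room temperature. Look at twice the monomer mass. If a band persists, vary concentration and time. Do this for every variant you make, and treat the batch with whatever gives essentially all monomer.

Next, desalt thoroughly, or leftover DTT will use up your dye. Immediately add a fivefold molar excess of maleimide, near pH 7.4, for two hours at room temperature. Then remove the free dye. Take cysteine-free b5 through the same steps, and expect it to stay almost unlabeled.

What if your yield is disappointing? You will be tempted to double the dye and come back tomorrow. Given that long, maleimides attack lysines and the amino terminus. You get glowing protein that gives a P450 binding signal, and unlabeled b5 even reverses it. Nothing warns you that the dye is misplaced. Go back and check reduction and desalting instead.

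Now count the dyes. Subtract the heme contribution at 493 nm, then divide by 72,000 M⁻¹ cm⁻¹ and the path length. The result should roughly equal your protein concentration. A fluorescent dimer that DTT splits means the dye sits somewhere besides the cysteine.

Finally, find the dye, which intact mass cannot do. Digest with trypsin and collect tandem mass spectra, searching cysteine, lysine and the amino terminus for +698.099 Da and the hydrolyzed form, +716.110 Da. You have your probe when only the cysteine is modified.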